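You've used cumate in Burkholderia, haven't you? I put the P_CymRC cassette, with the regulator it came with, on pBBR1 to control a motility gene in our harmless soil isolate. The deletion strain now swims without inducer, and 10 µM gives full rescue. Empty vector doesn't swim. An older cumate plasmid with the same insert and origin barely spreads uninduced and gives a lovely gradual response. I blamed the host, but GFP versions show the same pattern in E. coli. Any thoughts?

I haven't done bench work myself, but your E. coli result points to the cassette, and most likely to its regulator. P_CymRC normally comes with the evolved CymR^AM, which carries S110G and A171V. On pBBR1, these substitutions raise uninduced expression and make the circuit respond to less cumate in both Burkholderia and E. coli, which would explain both the leak and the early saturation. Motility can exaggerate the problem, because a little protein often gives full rescue.

Check the sequence for those changes, and that the regulator's own promoter and RBS came across intact. Then restore both Ser110 and Ala171, keeping P_CymRC and the rest of the codon-optimized gene. That should widen the graded range and may be even tighter than your older plasmid. Confirm it in your isolate by comparing all three GFP plasmids at zero and 0.1 to 300 µM cumate, in threefold steps, with an empty-vector control. Check uninduced swimming too, since GFP can miss enough leak to rescue.

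If the revertant still saturates early, strengthen cymR expression, which should lower the baseline and move the response to higher doses. If it is simply higher throughout, weaken the motility gene's RBS. If extra CymR leaves the baseline unchanged, suspect readthrough from the backbone and add an upstream terminator or flip the cassette. Single-copy mini-Tn7 integration is the fallback for reducing output.

Unless you need a tighter off state, I'd skip the cloning and use the older plasmid, since it already gives the control you want. Pour the swim plates from one batch with matched solvent, and include wild type to show which dose restores normal spreading.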